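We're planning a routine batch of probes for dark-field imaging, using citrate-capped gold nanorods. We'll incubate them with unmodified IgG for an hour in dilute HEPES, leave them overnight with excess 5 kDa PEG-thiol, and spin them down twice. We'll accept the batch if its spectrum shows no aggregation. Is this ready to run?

I'd first look at the stabiliser, because it attaches to the same material as your active ingredient. Whenever an additive shares a limited target with the intended reagent, it can take that target for itself. Chemists meet this in making guanidines, where an amine added merely as a base captures the intermediate meant for another amine and lowers the yield.

Your limited target is the rod surface, and the additive is PEG-thiol. Rods coated only in PEG would pass your spectral test, then make positive cells look negative.

On citrate gold spheres, adsorbed antibody can fall below detection after this treatment, probably because thiol dislodges it, even when the antibody goes on first and sparsely. A sulfur-terminated PEG linker preserves about half. Results vary across laboratories, and for rods this is only a suspicion, so run a split pilot. Keep half your IgG unmodified, and react the rest with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C. Take both through your protocol, strip equal amounts of washed rods with DTT and hot SDS, and compare them on a gel. Adopt the linker if it retains appreciably more.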